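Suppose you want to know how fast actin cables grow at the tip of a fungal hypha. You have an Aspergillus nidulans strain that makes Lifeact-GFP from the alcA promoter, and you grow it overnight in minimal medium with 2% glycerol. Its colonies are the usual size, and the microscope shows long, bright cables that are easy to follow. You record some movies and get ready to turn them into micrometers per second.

Your answer would be about six times too low. Lifeact stabilizes actin, and glycerol, although it only derepresses alcA, already supplies enough to slow the cables. That medium suits GFP-tropomyosin, but Lifeact needs less expression, however healthy the colonies look. So grow and image your hyphae in minimal medium with 2% threonine plus 0.01% glucose instead. Threonine induces the promoter, the trace of glucose represses it, and together they give lower expression than glycerol. The cables remain visible and recover most of their speed, growing at roughly 0.4–0.6 µm/s.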